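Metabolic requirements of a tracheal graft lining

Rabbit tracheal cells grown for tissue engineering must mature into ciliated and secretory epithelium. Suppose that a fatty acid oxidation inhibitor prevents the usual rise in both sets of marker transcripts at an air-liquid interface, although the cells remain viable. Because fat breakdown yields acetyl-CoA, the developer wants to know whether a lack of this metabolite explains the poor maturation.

Adding back a precursor is a fair test only when cells can mature in its presence. Acetate and citrate can each halt airway differentiation at 5 mM, even with the pH corrected. Feedback on fatty acid oxidation is a plausible but unproven reason. A correct hypothesis may therefore appear wrong, and showing that acetyl-CoA increased does not prevent the mistake.

1. Prepare at least three independent cultures, each divided among vehicle, inhibitor, supplement, and inhibitor plus supplement. Equalise sodium and pH, and sample day 0 to establish normal induction.

2. Inspect the supplement group before anything else. With the four mean log expression values written as V, I, S and B, the fraction rescued is (B − I)/(V − I). Its approximate ceiling is (S − I)/(V − I). When S lies close to I, even a perfect bypass would be invisible, and the test is uninformative.

3. Reduce a suppressive supplement until maturation is spared, then repeat the rescue. Measure acetyl-CoA replenishment only afterwards. A suitable dose may not exist.

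4. In cultures with fat oxidation intact, restrict cytosolic acetyl-CoA from the start of differentiation. Use 2 mM benzenetricarboxylate against the citrate carrier SLC25A1 and, separately, 60 µM SB204990 against ATP citrate lyase. Both are unvalidated starting doses. Count mature cells around day 10.

5. Verify depletion, for example through histone acetylation, since ACSS2 can make acetyl-CoA from acetate. Before accepting no effect, knock down either target or use the lyase inhibitor BMS-303141.

6. Interpret poor maturation in healthy cells as consistent with a cytosolic shortage. Normal maturation despite verified depletion argues against one and directs attention to other outputs, such as protein glycosylation. Neither outcome addresses mitochondrial acetyl-CoA.

Restricting supply can reduce ciliation, but laboratories differ on this, and evidence for supplement suppression is narrow. Steps 2 and 5 let the reader establish what holds in rabbit cells.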